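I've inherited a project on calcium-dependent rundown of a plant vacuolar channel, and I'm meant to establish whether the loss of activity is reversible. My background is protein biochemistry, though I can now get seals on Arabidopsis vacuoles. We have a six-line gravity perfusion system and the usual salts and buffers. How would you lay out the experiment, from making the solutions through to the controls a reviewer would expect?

Use excised cytosolic-side-out patches, and compare identical test pulses before calcium exposure and after progressively longer washes.

1. Start with symmetrical 100 mM KCl and 10 mM HEPES, pH 7.4, with sorbitol matching vacuolar osmolarity. Calculate free calcium with MaxChelator and adjust pH last.
2. Fill the lines with 5 mM EGTA wash, just-activating calcium, rundown calcium (try 1 mM), 5 mM EDTA wash, wash with MgATP and DTT, and high KCl for checking exchange.
3. Record three baseline responses, induce rundown, and retest after 1, 5, 15 and 30 minutes.
4. Include time-matched patches without the rundown exposure, leak checks and knockout vacuoles, using at least six patches per condition across three preparations.

If nothing recovers, try EDTA, the supplements, then whole-vacuole recording. A last option, untested for vacuolar channels, is the stronger chelator CDTA (10 mM, no magnesium), in case the inactivated state binds even the trace calcium left by EGTA. Report negative results as no recovery within the time and free calcium tested.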